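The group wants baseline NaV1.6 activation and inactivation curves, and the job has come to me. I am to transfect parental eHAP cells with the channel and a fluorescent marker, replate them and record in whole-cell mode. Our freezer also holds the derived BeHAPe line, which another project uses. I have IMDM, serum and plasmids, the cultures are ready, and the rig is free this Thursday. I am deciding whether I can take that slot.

I should take Thursday's slot and prepare the cells the ordinary way, in fresh medium.

The only reason to hesitate is the other line in the freezer. BeHAPe cells bleb when resuspended in fresh medium and become useless for patching. Anyone recording from them needs conditioned medium, taken from a culture held for a week after confluence, to keep them smooth. If those were my cells, and I had none stored, Thursday would be out of reach.

Mine are the parental eHAP cells, however, and they can be patched without that blebbing. Being related to the edited line gives them no need for its precautions. Waiting for conditioned medium would cost me over a week to prevent something these cells do not do.

My schedule is therefore simple.

1. On Tuesday I will transfect the cultures with NaV1.6 and the marker.
2. On Wednesday I will detach the cells, wash them and resuspend them in fresh IMDM with serum.
3. I will triturate enough to separate them, seed them sparsely and let them attach overnight.
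4. On Thursday I will change a dish into bath solution and pick isolated, healthy, fluorescent cells.
5. After forming a gigaohm seal and breaking in, I will compensate capacitance and series resistance, then run the activation and inactivation protocols.

I will apply my normal quality criteria, rejecting cells with excessive leak or poor voltage control. If seals are slow to form, I will start with the everyday suspects, such as dirty pipette tips, solution osmolarity, mechanical drift and culture health. I will also confirm the name on the flask before transfecting, as I would whenever two related lines share a lab.

Nothing in this job needs a longer lead time. I am booking the rig and transfecting on Tuesday.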